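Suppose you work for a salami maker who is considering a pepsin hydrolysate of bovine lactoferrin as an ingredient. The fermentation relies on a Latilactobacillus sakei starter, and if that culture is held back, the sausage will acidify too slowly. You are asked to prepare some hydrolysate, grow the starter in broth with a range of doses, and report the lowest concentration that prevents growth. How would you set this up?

Stop the digestion by bringing it to pH 8.0 with 1 M sodium hydroxide, added gradually. That is the step to underline in your notes. Many of you would reach for a water bath and give it 80 °C for 15 minutes. With one strain of this very species, however, heated hydrolysate takes about twenty times the concentration to prevent growth in broth. If your starter behaves that way, you could declare the ingredient harmless on the strength of its weaker form.

Now let us go through the work in order. Make a 5% weight-per-volume solution of lactoferrin at pH 3.0. Add porcine pepsin at 3% of the protein mass, and allow four hours at 37 °C. Then titrate to pH 8.0, at which pepsin is inactive. You have just added salt, so prepare a blank with the same enzyme and salt. Dilute the whole hydrolysate in twofold steps, keep the broth pH constant, inoculate, and find the lowest concentration with no growth.

Why do the two stops differ? Heat might damage something, or the rise in pH might change how the peptides fold or dissolve. Neither explanation has been demonstrated, and the practical advice is the same under both.

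What if the factory insists on heating? Then you find out how your own starter responds. Divide a digest in two. Take one half to pH 8.0. Heat the other as usual, cool it, and give it the same pH, salt and volume. Repeat with separately prepared digests, making sure the unheated half inhibits and the blank does not. If the inhibitory concentrations agree within twofold, heating followed by pH adjustment is acceptable for that starter. If the heated half needs four times as much or more, the preparations are not interchangeable.

For our salami maker, then, report the broth result from hydrolysate stopped at pH 8.0, and use it to choose doses for a small test fermentation in meat.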